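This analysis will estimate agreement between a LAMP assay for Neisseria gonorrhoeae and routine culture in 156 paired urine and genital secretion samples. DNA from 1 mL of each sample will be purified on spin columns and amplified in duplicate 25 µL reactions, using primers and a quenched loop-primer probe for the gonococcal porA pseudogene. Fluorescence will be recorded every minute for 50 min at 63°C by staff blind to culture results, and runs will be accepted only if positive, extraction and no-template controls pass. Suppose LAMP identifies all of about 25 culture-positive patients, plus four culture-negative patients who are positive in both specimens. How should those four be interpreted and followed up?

A gonococcus begins to struggle as soon as it leaves the mucosa. On a swab it cools, dries and loses its carbon dioxide supply, and over hours in transit it tends to autolyse. Survivors must then grow on selective medium, sometimes after exposure to antibiotics taken by the patient. Culture needs a living cell at the end of this journey, whereas LAMP needs only its DNA, which persists. Four misses among 29 infections would mean a culture sensitivity of about 86%, which is entirely ordinary.

Cross-reaction with another organism deserves consideration, since it could appear in both specimens. However, commensal Neisseria generally lack porA, and the gonococcal pseudogene differs from the meningococcal gene enough to allow specific assays. A false signal would require several primer sites to match, along with the probed loop, in an organism present in four patients. Urogenital meningococci make an occasional case conceivable, but are an unlikely explanation for the group.

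Amplicon carryover is also possible, but sporadic contamination would tend to produce isolated positive wells or specimens. It would seldom strike both separately extracted samples from the same four patients while sparing the controls and the other negatives.

The four are therefore best read as probable true infections missed by culture, with residual DNA after recent treatment possible in individual cases. They should remain discordant in the primary table, giving roughly 100% positive agreement, 97% negative agreement (127 of 131) and 97% overall agreement, assuming 156 patients. Retained specimens should be re-extracted and tested with a validated assay for a different gonococcal target, alongside some concordant samples, with those results reported separately. Antibiotic history and transport times should be reviewed, and the treating clinicians informed promptly so that confirmation, repeat culture for susceptibility, treatment and partner notification can be arranged.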